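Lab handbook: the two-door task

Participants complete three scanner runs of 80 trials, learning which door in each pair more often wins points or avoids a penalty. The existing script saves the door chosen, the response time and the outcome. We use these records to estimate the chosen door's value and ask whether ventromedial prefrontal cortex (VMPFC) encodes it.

The script never records confidence, which rises with chosen value and could explain its apparent VMPFC effect.

1. Collect a 50–100% confidence rating after every choice, before feedback, because accuracy and speed cannot replace it.
2. Z-score confidence and value within participant and run, across conditions, so that their coefficients are comparable.
3. Let both modulate door onset in one GLM without orthogonalisation, so that neither gets priority.
4. Test both coefficients and their difference in an independent VMPFC mask. Claim value coding beyond confidence only if value survives, although failure does not prove its absence.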